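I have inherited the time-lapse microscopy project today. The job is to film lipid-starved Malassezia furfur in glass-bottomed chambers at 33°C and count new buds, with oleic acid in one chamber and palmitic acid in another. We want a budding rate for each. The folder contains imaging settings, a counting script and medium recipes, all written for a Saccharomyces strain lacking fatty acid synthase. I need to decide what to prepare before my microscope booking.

Buds appear when cells can use the fatty acid as delivered, so my counts will also reflect its detergent carrier. Brij-58 suits Saccharomyces mutants, but starved M. furfur won't grow in it even with 1 mM oleic or palmitic acid. Any weak growth in older recipes may have come from carried-over lipid.

I'll put each acid at 1 mM in 1% Tergitol NP-40, where both should support efficient growth. A Tergitol-only chamber should show none. Since little is known across strains, I'll try both carriers with and without palmitic acid before filming.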